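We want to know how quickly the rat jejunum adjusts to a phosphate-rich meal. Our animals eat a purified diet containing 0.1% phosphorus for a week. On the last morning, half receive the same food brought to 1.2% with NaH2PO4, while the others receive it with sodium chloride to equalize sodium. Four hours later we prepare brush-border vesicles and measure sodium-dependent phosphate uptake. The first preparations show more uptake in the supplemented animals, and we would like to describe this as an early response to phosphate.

Follow the salt from the food into the animal. The extra 1.1% phosphorus is 11 g per kilogram, or 355 mmol. Added as dihydrogen phosphate, it acidifies the food, and about 80% of it gives up a proton at blood pH. Each kilogram therefore carries roughly 280 mmol of additional acid. Sodium chloride supplies none, so your groups differ in both phosphate and acidity.

Separating the two requires a mixture of phosphate forms that sets the desired pH. The dibasic-to-monobasic ratio is 10^(pH − pKa), which rearranges to:

Dibasic molar fraction = 1/(1 + 10^(pKa − pH)).

An effective pKa near 7 gives about 0.61 at pH 7.2. The procedure follows from this.

1. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram for the 1.2% diet, and confirm its final phosphorus content.
2. Because other ingredients also buffer, measure identical water slurries of every finished diet, including the base. Adjust until they agree.
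3. The blend brings nearly 2% potassium, so calculate and balance both cations. Check urine pH and blood bicarbonate, since matched foods can still impose different metabolic acid loads.
4. Hold the feeding schedule and the delay before sampling constant, because both affect what you see.
5. Multiply the food eaten on the switch day by its phosphorus fraction, since appetite may differ considerably.
6. Verify that high phosphate lowers renal uptake and raises urinary phosphate. Assay transport itself, which transporter abundance may not track.

The intestinal rise associated with acidic diets has not been reproduced with pH-matched ones. However, the evidence is thin, laboratories disagree, and acidity is an unproven cause. Check by running low-phosphate, acidic high-phosphate and matched high-phosphate diets together, with cations controlled. A rise with only the acidic diet implicates formulation, while a rise with both supports phosphate. Meanwhile, report an effect of the NaH2PO4 diet on vesicle uptake, which says nothing about paracellular absorption.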